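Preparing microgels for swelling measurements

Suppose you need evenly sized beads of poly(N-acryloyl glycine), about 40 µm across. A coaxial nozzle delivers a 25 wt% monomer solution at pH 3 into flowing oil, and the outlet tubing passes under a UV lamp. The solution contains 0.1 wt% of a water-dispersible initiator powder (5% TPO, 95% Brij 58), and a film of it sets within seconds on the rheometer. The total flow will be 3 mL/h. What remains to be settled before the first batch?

Cut the powder first. It is mostly surfactant, and even 0.1 wt% can lower interfacial tension enough to turn dripping into jetting, giving small, uneven beads. Films cannot reveal this. Screen downward tenfold at a time and take the lowest loading that gels reliably, or start at 0.001 wt% powder. Secure the cure by keeping 25 wt% monomer and providing about 20 minutes of UV, which here requires 1 mL of illuminated tubing. The loading at which uniformity fails is uncertain, so measure the beads' size spread. If FTIR shows undercuring, lengthen exposure before adding powder.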